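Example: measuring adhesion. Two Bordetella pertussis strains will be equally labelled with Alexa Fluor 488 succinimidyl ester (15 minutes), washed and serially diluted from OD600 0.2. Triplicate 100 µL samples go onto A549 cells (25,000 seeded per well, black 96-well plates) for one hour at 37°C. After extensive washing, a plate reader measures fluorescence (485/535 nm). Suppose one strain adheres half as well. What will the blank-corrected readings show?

The main thing to check is whether enough fluorescence survives washing. An OD600 of 0.2 represents roughly a few hundred million bacteria per mL, so your top wells receive a few tens of millions. If only 1–5% remain, that leaves several hundred thousand to a million or so. Assuming roughly 100,000 to a million dyes per bacterium, you would have the equivalent of about 0.5–20 nM fluorophore in 100 µL. A typical reader can measure that in black plates at 485/535 nm, particularly in clear buffer, although the bottom of the range may approach the variation in cell background. Faintness should therefore limit how far you can dilute, without hiding a twofold difference in the more concentrated wells.

At the other end, you are adding around a thousand bacteria per seeded cell, so binding sites could start to fill and compress the difference. However, these small bacteria settle slowly, and only a fraction will reach the monolayer within an hour. Your dilution series will also reveal any saturation as a flattening of the curve, so you needn't rely on the top dose.

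You should see blank-corrected fluorescence fall with dilution for both strains, with the poorer adherer giving about half the signal at matched inputs across the linear range. For illustration, 4,000 units above the cell-only blank for one strain would correspond to about 2,000 for the other. At the greatest dilutions both will merge into background, the weaker strain first, and ratios there will be meaningless. Compare the slopes of signal against input over the linear points clearly above the blank, and expect a ratio near 0.5.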